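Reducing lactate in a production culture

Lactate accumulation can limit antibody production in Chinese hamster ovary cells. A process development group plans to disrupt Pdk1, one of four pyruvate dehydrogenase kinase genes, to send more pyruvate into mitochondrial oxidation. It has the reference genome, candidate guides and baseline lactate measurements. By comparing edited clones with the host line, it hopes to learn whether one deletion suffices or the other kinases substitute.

Differences between a clone and its host arise from the proteins the host originally made, the one removed, and the cell's response to that removal. A genome sequence establishes none of these. If Pdk1 is silent, its deletion will seem harmless and useless. If a paralog is silent, the clones will lack two kinases, and their agreement with one another will not expose it.

Human HAP1 cells illustrate the risk, since unedited stocks can lack FASTKD2 while expressing its five relatives. That observation is inconsistent across laboratories and predicts nothing specific about hamster kinases, so test the actual host bank.

1. Measure Pdk1 through Pdk4 by RT-PCR and immunoblot before ordering guides. Include expressing controls that show the reagents recognize the hamster forms. Examine lysate and enriched mitochondria with a mitochondrial loading control.
2. If the target is undetectable, study it in an expressing host or choose an expressed kinase.
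3. If a paralog is undetectable, record this and exclude it from conclusions about substitution, unless you restore it in both host and knockout.
4. Remeasure all four proteins in edited and rescued cells. An increase in another kinase could mask the effect on lactate, whereas a decrease could exaggerate it.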